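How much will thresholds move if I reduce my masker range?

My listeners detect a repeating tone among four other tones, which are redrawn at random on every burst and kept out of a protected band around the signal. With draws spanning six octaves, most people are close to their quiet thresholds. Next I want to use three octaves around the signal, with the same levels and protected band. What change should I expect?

The usual estimate, 10 log10(old width / new width), gives a few decibels, but it counts only nearby energy and ignores whether listeners can pick the signal out. That easy segregation largely disappears with a narrow range, even with your protected band intact. Allow for a rise of roughly 20 dB, with your best listeners losing most. For a better forecast, measure thresholds with the same four tones drawn within a third of an octave of the signal, and expect similar masking. The 20 dB figure rests on limited evidence, so pilot both ranges, interleaved.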